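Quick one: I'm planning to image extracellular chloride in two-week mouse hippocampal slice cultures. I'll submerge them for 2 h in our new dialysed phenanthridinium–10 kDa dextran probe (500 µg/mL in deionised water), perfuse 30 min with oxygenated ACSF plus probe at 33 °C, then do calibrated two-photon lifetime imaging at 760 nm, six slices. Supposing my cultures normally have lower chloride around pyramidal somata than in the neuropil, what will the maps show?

The step that matters most is what the slices sit in for those first two hours. At 500 µg/mL, a 10 kDa dextran is only about 50 µM, and dialysis has removed the accompanying salts. Your loading solution therefore has almost no osmolarity, against roughly 300 mOsm inside the cells. A thin slice submerged in it will lose its extracellular salt and swell within minutes. Carried-over medium would have to make up most of the bath to protect it, so two hours should cause widespread membrane rupture and death. Thirty minutes of ACSF will restore the salts but cannot repair the cells.

A new phenanthridinium probe could also be toxic in its own right. However, tethering it to dextran keeps it largely out of intact cells, and dialysis should remove most free dye. Any such effect is likely to be minor beside the osmotic injury, which would happen with no probe present.

Once membranes fail, the dextran can enter cell bodies, so your signal is no longer extracellular. ACSF chloride will equilibrate through the damaged tissue, and the cell and matrix arrangement supporting your perisomatic difference will be disrupted. The dye may also bind exposed nucleic acids, changing its lifetime independently of chloride. That could make the pyramidal layer stand out and even mimic the pattern you expect.

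As written, the maps will most likely show damaged, probe-filled tissue with chloride near the bath value, plus possible binding artefacts, in all six slices. They won't report the normal low chloride around somata. Make the probe up in oxygenated ACSF or equilibrated culture medium, either from dry material or a concentrated stock, and check that it is near your cultures' usual osmolarity. Then confirm that somata appear as dark silhouettes surrounded by dye before interpreting the lifetimes.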